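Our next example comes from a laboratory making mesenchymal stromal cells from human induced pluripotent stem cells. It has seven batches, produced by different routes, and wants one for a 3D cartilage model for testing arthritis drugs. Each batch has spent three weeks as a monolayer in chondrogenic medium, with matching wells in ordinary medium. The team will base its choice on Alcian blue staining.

The customary move is to dissolve the bound dye and pick the highest reading, but that rewards stained cells along with secreted matrix. A batch can match the best reading through intracellular blue alone and then make scarcely any cartilage. Per-cell values share the flaw, and control subtraction misses whatever induction adds inside cells.

Establish location before quantity. Stain at pH 1 and, with the dye still in place, image coded wells at 10× and 20× under brightfield and phase contrast. Decide whether each field's blue is absent, inside cells, outside them or both. Dense nodules remain undecided unless matrix extends from them.

Advance only batches whose outside blue reliably exceeds the ordinary-medium wells. For a rough order, take the percentage of fields showing matrix and subtract the control percentage. Gaps within replicate scatter decide nothing.

Remember that this score is unproven, and its rationale comes from limited observations in another species. Test the winner, ideally beside a loser, for 28 days in 3D, examining safranin O, collagen II protein, collagen I and mineral deposits.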